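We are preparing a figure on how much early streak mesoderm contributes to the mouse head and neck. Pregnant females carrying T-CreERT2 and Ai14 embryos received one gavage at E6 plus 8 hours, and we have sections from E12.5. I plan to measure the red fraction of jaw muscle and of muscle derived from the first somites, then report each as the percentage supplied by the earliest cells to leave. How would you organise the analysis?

Those percentages could credit later mesoderm to the earliest cells and understate what the earliest cells really build. Your dose stays active for a day or more, during which T expression rises. In the heart, later derivatives can end up with around triple the coverage. The evidence tying that to Cre abundance is only correlative, so test your own tissues.

First, stain embryos from streak through bud stages in one batch for the oestrogen receptor domain. Quantify nuclear signal at fixed imaging settings, and expect a late bias if it climbs.

Next, set up two-hour matings and stage parallel litters. Keep your present dose time and add later ones, such as E6 plus 21 hours, E7 plus 7 hours and E7 plus 11 hours, extending the series if necessary. For each muscle, calculate red area over total muscle area and compare within embryos. Plot this against dose time. The muscle whose label disappears soonest has the earliest departing progenitors.

Report that order in your figure. Moving the gavage to E5 would leave little label, and marking early cells alone calls for a driver absent from their successors.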